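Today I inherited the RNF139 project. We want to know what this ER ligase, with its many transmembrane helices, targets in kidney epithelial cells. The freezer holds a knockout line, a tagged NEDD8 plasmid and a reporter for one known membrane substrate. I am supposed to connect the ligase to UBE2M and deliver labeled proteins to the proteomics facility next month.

My instinct is to cut out only the RING, but that could leave me with plenty of protein and almost no transfer. A membrane substrate doesn't necessarily need an anchored fusion. I'll also clone the smallest plausible cytosolic binding piece and an extended version, both RING-free. Against unfused RNF139, I'll require more total NEDD8 conjugates and a modified reporter before sending anything to the facility. Only AMFR supports this hunch, and fragments could miss contacts within the bilayer, so I'll let measured labeling pick the construct.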